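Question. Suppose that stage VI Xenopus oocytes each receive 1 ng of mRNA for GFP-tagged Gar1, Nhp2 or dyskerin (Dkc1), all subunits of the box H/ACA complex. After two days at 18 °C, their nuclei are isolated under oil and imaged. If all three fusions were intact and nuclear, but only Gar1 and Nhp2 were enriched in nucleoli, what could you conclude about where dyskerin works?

Model answer. Very little could be concluded, because the label arrives after the structure has been built. Such an experiment asks whether a newcomer can join, which is different from asking what belongs there. A component whose places are filled and seldom vacated can look absent, even while its partners come and go.

Here the finished structures are the oocyte's nucleoli, and the newcomer is GFP-dyskerin. Its enrichment will be underestimated, inviting the false conclusion that it works apart from Gar1 and Nhp2. Their success shows only that they can join.

Dyskerin is a true resident that fails to accumulate detectably in oocyte nucleoli, as does Nop10, probably because the cores of existing complexes rarely exchange. It does accumulate in embryos. I would inject the same construct at the one- or two-cell stage, starting with 100–500 pg, and image about a day later, after gastrulation. I would then divide background-subtracted nucleolar intensity by nucleoplasmic intensity in unwashed nuclei, looking for a ratio clearly above one.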